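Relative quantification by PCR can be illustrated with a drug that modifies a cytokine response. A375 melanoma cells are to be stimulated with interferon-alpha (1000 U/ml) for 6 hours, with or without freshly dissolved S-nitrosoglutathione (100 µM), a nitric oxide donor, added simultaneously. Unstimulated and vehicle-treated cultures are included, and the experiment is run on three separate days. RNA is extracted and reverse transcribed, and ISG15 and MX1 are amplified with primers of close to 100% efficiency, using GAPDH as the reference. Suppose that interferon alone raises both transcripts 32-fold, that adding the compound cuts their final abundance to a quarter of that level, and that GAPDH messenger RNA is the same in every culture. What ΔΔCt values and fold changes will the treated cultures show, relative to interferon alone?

Cultures given interferon plus S-nitrosoglutathione will show a ΔΔCt of +2 for both ISG15 and MX1, corresponding to a fold change of 0.25 relative to interferon alone.

At close to 100% efficiency, the product doubles in each cycle, so a sample with a quarter as much template needs two extra cycles to reach the threshold. For each culture, ΔCt is the target Ct minus the GAPDH Ct. Subtracting the ΔCt for interferon alone gives ΔΔCt, and the fold change is 2^(−ΔΔCt).

Nitric oxide donors can modify the active-site cysteine of GAPDH protein, which might seem to make it a poor reference. However, PCR measures its messenger RNA, which is the same in every culture here, so the normalisation holds.

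For illustration, let GAPDH have a Ct of 18 throughout, and let ISG15 have a Ct of 27 without stimulation. A 32-fold induction brings ISG15 forward five cycles to 22, giving a ΔCt of 4. With the compound, its Ct is 24 and its ΔCt is 6. The ΔΔCt is therefore 6 − 4 = +2.

On the same scale, interferon alone has a ΔΔCt of 0 and a fold change of 1, while unstimulated cells have a ΔΔCt of +5 and a fold change of about 0.03. The compound thus lowers both transcripts by 75%, leaving them eightfold above the unstimulated level.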